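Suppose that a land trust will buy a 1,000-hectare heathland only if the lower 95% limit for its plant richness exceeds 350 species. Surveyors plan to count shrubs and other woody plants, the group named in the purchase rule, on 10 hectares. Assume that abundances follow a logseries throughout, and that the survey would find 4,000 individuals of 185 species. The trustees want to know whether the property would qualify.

Question 1. What total is predicted?

Solving s = α ln(1 + n/α) with s = 185 and n = 4,000 gives α ≈ 40.1. For sampled area a = 10 and total area A = 1,000, ω = aα/n ≈ 0.100. Hence S = α ln(1 + A/ω) ≈ 369 species.

Question 2. Which variance should set the lower limit?

The area-based variance should, because it gives about 95% coverage under the logseries. Fisher's variance yields a standard error about three to five times too small when 1% of a rich region is sampled, even with the correct model. Take U = S − s, x = a/(a + ω) and X = A/(A + ω). Then Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x) ≈ 417, so the standard error is about 20.4.

Question 3. Does the property qualify?

It does not. Fisher's standard error of roughly 5 would put the lower limit near 359 and wrongly approve the purchase. The proper limit is 369 − 1.96 × 20.4 ≈ 329, which is below 350. The trust should not buy on this evidence.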